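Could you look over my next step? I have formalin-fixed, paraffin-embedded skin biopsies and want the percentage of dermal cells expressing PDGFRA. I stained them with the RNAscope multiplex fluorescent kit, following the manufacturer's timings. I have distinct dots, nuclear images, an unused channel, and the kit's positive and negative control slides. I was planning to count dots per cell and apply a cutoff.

Most people would begin by checking the kit controls and counting dots, and that is the right plan for your biopsies.

I would reconsider the chemistry if these were hybridization chain reaction slides amplified overnight with 60 nM hairpins. Excess hairpins can give nonspecific spots under those conditions, and 6 nM overnight is worth testing against no-probe controls. Your kit builds its signal through short, sequential amplifier hybridizations followed by enzymatic dye deposition. It contains no self-polymerizing hairpins, so that dilution has no counterpart here, and weakening the reagents could cost you real signal.

First, confirm that the positive control shows adequate RNA and that the negative control meets the manufacturer's criterion. Next, outline the dermis and use your unused channel to exclude autofluorescent cells and fibres. Segment the nuclei, expand their outlines modestly, and count the enclosed dots.

Set the cutoff above the upper tail of the negative control counts, and check that the selected cells look like fibroblasts. Finally, divide positive cells by all evaluable dermal cells, and report that percentage for each biopsy.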